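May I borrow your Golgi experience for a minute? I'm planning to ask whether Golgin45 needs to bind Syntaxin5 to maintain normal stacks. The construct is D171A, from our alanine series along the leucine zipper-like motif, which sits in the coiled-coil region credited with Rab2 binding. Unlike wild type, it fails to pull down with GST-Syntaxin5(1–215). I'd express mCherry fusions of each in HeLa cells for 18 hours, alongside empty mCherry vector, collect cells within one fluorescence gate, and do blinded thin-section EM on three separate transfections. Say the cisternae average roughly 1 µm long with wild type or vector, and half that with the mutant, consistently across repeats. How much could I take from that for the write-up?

Let's start with the size of the effect. We have a drop of about 500 nm, measured in sections roughly 60 to 70 nm thick. Individual profiles vary with the cut, but a consistent halving is readily measurable. It could reflect smaller or more fragmented cisternae, so we should call it profile length.

Next we set the mutant against endogenous Golgin45, which is still present. Eighteen hours of transient expression plausibly gives a several-fold excess or more, enough to compete for partners, and Golgi membranes remodel over minutes to hours. Could that load alone damage the stack? Wild type in the same fluorescence gate looks like vector, so load is a poor explanation. We are seeing a dominant effect of the substitution.

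Could D171A also disturb Rab2 binding or targeting? It would have to unfold the region or remove an important Rab2 contact. We have changed one residue in a coiled coil of roughly a hundred, whereas a Rab typically contacts a few helical turns. Alanine favours helices, and aspartate is rarely part of the hydrophobic core, so unfolding is unlikely. The C-terminal GRASP55-binding site is also untouched. A shared contact remains possible, but lying in the same broad region is weak evidence for one, and we already have a demonstrated Syntaxin5 defect.

So we can write that expressing Syntaxin5-binding-deficient Golgin45 D171A halves cisternal profile length, supporting a role for that interaction in maintaining normal stacks. That is the likeliest reading. To call the mutant selective, we should show its Golgi localisation and a Rab2-GTP pull-down beside wild type, both of which I expect to be preserved. The stronger statement that binding is strictly required would need depletion of endogenous Golgin45, with rescue by wild type but not D171A.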